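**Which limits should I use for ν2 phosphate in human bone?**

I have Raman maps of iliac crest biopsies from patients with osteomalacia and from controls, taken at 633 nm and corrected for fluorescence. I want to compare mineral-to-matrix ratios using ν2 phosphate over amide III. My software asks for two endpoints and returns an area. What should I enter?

**Best answer:** The natural first try is integrating the whole hump, but that includes a matrix shoulder around 393 cm⁻¹, making your patients look better mineralised than they are. Moving the baseline endpoint onto that shoulder just slices off genuine phosphate.

Switch to peak fitting over 375–500 cm⁻¹. Give the shoulder its own Gaussian, bounded at 388–397 cm⁻¹. Seed four phosphate Gaussians at 420, 430, 450 and 460 cm⁻¹, cap their widths, and forbid negative heights. Add up those four areas for your numerator, leaving the shoulder out.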